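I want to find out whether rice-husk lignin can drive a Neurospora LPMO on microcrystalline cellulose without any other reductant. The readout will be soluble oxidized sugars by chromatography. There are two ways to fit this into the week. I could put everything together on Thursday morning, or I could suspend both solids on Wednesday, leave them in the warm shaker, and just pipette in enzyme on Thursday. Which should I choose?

I should assemble everything on Thursday. The Wednesday option looks like the same experiment with an easier morning, but it adds a treatment before the reaction begins.

With wheat-straw lignin as sole donor for MtLPMO9, leaving lignin and swollen cellulose together for 24 hours at 50 °C before enzyme addition reduces the oxidized sugar yield, although nothing is taken out. Results vary from lab to lab, and all three of my materials are different, so for me this is a risk to check. It matters because a weak signal could persuade me to abandon a useful lignin.

My main tubes will get dry lignin and enzyme together. To learn whether I can use the easier schedule later, I'll run three of those beside three prepared on Wednesday. Each schedule gets its own blanks without enzyme, and every reaction gets the same time from dosing to stopping.

If Wednesday's tubes fall short by more than the replicate spread, I'll drop that schedule. If they match or beat Thursday's, I'll allow it. For now, I'm blocking out Thursday morning.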